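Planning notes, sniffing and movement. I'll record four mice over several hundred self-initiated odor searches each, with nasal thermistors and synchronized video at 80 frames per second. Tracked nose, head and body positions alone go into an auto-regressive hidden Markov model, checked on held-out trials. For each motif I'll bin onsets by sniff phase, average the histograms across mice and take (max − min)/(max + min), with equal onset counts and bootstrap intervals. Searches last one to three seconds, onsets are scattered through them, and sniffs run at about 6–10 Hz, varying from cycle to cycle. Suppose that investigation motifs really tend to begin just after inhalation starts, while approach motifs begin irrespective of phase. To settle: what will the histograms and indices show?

Phase histograms come from work on repeated events, such as spikes, against an ongoing rhythm. They rely on many cycles, adequate timing resolution and the absence of an external clock that aligns both signals independently.

A shared trial time course could violate the last condition, but sniff phase would have to repeat across trials at the moments when motifs begin. Here cycles last about 100–170 ms and vary in length, so any alignment at search initiation should fade within a few cycles. Onsets scattered over one to three seconds will sample essentially all phases unless they are coupled. A common rise in sniff rate and speed cannot produce much of a phase peak.

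Resolution is also adequate. Video supplies about 8–13 frames per sniff, so timing errors of a frame or so will broaden a peak without erasing it. Thermistor lag may shift its position somewhat.

The index does have a noise floor, because the maximum exceeds the minimum even in a flat distribution. As a rough example, 1,000 onsets in ten bins give about 0.15 by chance. Equal counts make that floor comparable between motifs, but bootstrap intervals can exclude zero without coupling, so shuffling sniff traces between trials provides the appropriate baseline.

The histograms should therefore recover the supposed difference. Investigation motifs will peak shortly after inhalation begins, with the peak surviving averaging across mice and giving the higher index. Approach motifs will be approximately flat, with a small positive index consistent with the shuffled baseline.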